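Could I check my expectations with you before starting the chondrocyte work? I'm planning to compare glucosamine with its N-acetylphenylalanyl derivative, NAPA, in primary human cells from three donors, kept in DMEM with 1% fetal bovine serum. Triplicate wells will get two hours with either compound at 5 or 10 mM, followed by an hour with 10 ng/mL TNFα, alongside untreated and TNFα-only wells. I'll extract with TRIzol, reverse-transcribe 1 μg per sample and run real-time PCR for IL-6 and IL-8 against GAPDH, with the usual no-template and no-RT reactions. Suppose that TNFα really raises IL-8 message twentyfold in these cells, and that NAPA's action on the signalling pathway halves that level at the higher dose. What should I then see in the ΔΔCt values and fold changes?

With amplification near 100% efficiency, each twofold change is one cycle, so your expectations convert directly provided GAPDH stays steady.

The concern worth weighing is whether 10 mM compound injures the cells and lowers IL-8 nonspecifically. Exposure lasts only three hours, NAPA is an uncharged sugar derivative, and 10 mM adds only about 3% to the medium's osmolarity. Equal RNA input and GAPDH normalisation also largely remove simple cell loss. Toxicity would have to depress IL-8 substantially relative to GAPDH within that short window, which is unlikely, and you have stipulated that the halving comes from signalling. GAPDH itself would need to fall twofold to hide the effect, which is also unlikely for such a stable message in three hours.

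Taking untreated cells as the calibrator, you should see a ΔΔCt of about −4.3 for TNFα alone, or twentyfold induction, and about −3.3 for TNFα plus 10 mM NAPA, or tenfold. With TNFα alone as the calibrator, NAPA gives a ΔΔCt of +1.0 and a fold change of 0.5. In the raw data, IL-8 should cross threshold about one cycle later with NAPA, while GAPDH barely moves. Calculate this within each donor, since basal IL-8 may differ considerably. The 5 mM result will probably lie between tenfold and twentyfold, while your assumptions do not fix the values for IL-6 or glucosamine.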